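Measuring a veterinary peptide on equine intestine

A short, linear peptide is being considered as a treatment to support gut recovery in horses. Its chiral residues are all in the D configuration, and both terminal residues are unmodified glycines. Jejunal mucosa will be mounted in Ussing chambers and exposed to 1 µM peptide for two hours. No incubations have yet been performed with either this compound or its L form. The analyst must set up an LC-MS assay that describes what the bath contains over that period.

An assay designed around nearly complete survival may miss much of what happens. Glycine is achiral, so an all-D synthesis leaves these terminal residues unchanged. Brush-border peptidases may remove them despite the adjacent D-residues, and the gain in half-life can be as little as twofold.

First, examine the termini. An unblocked glycine at either one is reason to allow for substantial loss. The estimates below are unsuitable for capped or cyclic peptides, or those with D-residues at both ends.

Second, choose a provisional half-life. Ordinarily this is twice that of the L form in comparable tissue. Lacking that value, start from about 80 minutes.

Third, calculate the surviving fraction as 2^(−t/half-life), with t measured from dosing. At 120 minutes, about 35% remains. Repeating the calculation with 40 and 160 minutes gives a planning range of about 12% to 60%.

Fourth, calibrate from about 10 nM to above 1 µM, and verify that the lowest level is measurable after quench dilution. In longer runs, an L comparator may drop below this range.

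Fifth, monitor products lacking the N-terminal glycine, the C-terminal glycine, and both. Be prepared for the D and L forms to yield different principal fragments.

Sixth, run a pilot with several samples within the first 160 minutes. Regress the natural logarithm of concentration on time, and obtain the half-life as −0.693/slope. Inspect for curvature before extrapolating. Fragments should rise as the parent declines; otherwise, consider uptake or adsorption.

Finally, if activity is measured, test the major fragments together with the parent. They may inhibit it in large excess, although their importance at naturally formed levels is uncertain.

The twofold factor has limited support, and experience varies between laboratories. Species, tissue condition and mucosal area per bath volume can all alter the rate, so the pilot value should replace the estimate.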